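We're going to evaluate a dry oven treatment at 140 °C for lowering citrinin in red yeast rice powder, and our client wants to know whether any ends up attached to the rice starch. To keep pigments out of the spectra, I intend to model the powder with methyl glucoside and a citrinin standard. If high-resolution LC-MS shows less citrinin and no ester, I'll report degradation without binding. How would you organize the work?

Build the model from starch. Methyl glucoside promotes citrinin loss while giving traces of identifiable conjugates at best, so it could produce exactly that result even though starch forms conjugates.

Dry 100 mg soluble starch overnight with 100 µL water and 200 µL citrinin solution (1 mg/mL in acetonitrile), then heat it open at 140 °C for an hour. Digest for 30 minutes at 95 °C with 2 mL water and 100 µL heat-stable α-amylase. In parallel, digest heated starch that receives its citrinin only at that point, to reveal anything formed during digestion.

Clean up with acetonitrile and search in positive mode, within 5 ppm, for m/z 369.1544 and 531.2072. These glucose and disaccharide conjugates have shed CO₂ as well as water, so an ester search overlooks them. Signals mainly in the co-heated vial point to binding in the oven.

The method isn't established for naturally contaminated foods, so a blank result from your powder wouldn't exclude binding. Run the starch pair first, then look for 369 in digests of treated and untreated powder.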